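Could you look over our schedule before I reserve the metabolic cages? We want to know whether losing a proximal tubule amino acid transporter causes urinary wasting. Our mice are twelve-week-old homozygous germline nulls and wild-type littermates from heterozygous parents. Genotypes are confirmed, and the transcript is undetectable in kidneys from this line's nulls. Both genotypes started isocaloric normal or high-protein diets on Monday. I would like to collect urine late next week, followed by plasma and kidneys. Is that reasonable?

A hasty verdict that every kidney knockout needs five weeks of waiting would cost you a month for nothing. That delay applies when a gene is switched off in tubular cells that have already made the transporter. The protein can then outlast its message by weeks, particularly in cortex. Your mice have carried the null alleles since conception, so their tubules never built up a supply. Go ahead next week.

Let the animals complete at least seven days on their diets. Keep both diet groups, because reserve capacity can hide a transport defect at ordinary protein intake in any kind of knockout.

Allow three days for them to get used to the cages, with food available for 16 hours starting at lights-off. Collect urine over the next two days, and finish with plasma and kidneys. Run the complete amino acid panel and compare genotypes within each diet.

Include your normal immunoblot to validate the allele. You can then read the results as the effect of lifelong absence of the transporter.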